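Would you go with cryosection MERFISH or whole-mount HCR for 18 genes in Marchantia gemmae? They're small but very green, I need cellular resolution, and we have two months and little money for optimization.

I'd go with whole-mount HCR. Gemmae are small enough for confocal imaging intact, while MERFISH panel delivery and sectioning trials could consume your time and budget.

Run six sets of three genes, using pooled oligos and the same three amplifiers. Fix in 4% formaldehyde, remove chlorophyll with methanol or ethanol, and digest the walls lightly. Add ClearSee if background persists, and a wall stain for cell outlines. Spend the first two weeks testing digestion times with one known gene and a no-probe control, since penetration is the likeliest snag. The apical notches give you landmarks for comparing sets.

MERFISH is the better choice only if you need all 18 genes in the same cells, ideally through a facility already running plant tissue.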